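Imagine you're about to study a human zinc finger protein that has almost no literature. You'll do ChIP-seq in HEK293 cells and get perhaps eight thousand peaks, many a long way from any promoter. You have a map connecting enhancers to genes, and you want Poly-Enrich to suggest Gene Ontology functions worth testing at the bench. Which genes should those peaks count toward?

You'll be tempted to count only peaks that the map can connect. Resist that. The map significantly beats choosing the nearest gene only when you still choose the nearest gene for the distal peaks it leaves behind. And should you also fatten the enhancers to a kilobase to catch a few more? No, that hurts much more often than it helps. So follow the supported links, keep the boundaries you were given, and hand every other peak to the closest start site. Then take the enriched functions to the bench as hypotheses.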